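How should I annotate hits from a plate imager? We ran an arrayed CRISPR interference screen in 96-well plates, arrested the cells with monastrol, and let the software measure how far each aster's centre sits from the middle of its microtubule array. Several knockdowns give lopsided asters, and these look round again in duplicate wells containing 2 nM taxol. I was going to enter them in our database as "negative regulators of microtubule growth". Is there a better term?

Best answer: Enter "involved in spindle microtubule dynamics, direction undetermined". Losing an assembly promoter can also give lopsided asters that taxol corrects, however precisely your imager scores them.

For each hit, measure spindle regrowth after chilling, and test the purified protein's effects on tubulin polymerisation and cold stability. Annotate a direction when cells and biochemistry agree. Slower regrowth after knockdown, together with more polymer in vitro, indicates a promoter.

Evidence for this caution is thin and varies between labs, so check your strongest hits this way to see whether it applies.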